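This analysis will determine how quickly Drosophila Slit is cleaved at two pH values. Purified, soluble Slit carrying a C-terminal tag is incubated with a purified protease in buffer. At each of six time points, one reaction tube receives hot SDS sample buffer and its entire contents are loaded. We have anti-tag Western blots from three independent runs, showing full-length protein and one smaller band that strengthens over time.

Fragment recovery is a concern when Slit comes from cleared embryo lysates, where a missing C-terminal band cannot measure cleavage. Embryo results differ between labs for unknown reasons, with the fragment seen near 80 kDa without collagenase or near 40 kDa after it. Anyone using embryos should check both sizes and the N-terminal fragment, then the medium, the pellet and possible matrix retention.

Our reactions contain purified proteins and are loaded whole. There is no matrix to hold a fragment and no discarded fraction, so ordinary densitometry is appropriate.

We will subtract local background and calculate the cleaved fraction in each lane as fragment signal divided by the sum of fragment and full-length signals. Both species carry the same tag. As for any quantitative blot, we will use exposures within the linear range and confirm comparable transfer. The zero-time lane will provide the baseline.

We will plot cleaved fraction against time, estimate the initial slope for each run, and report the difference between pH values with its confidence interval, treating independent runs as the replicates.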